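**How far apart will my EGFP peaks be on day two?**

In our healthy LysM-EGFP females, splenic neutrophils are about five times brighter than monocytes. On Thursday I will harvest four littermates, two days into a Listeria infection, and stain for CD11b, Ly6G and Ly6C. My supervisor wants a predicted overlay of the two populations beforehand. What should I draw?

The usual guess keeps the fivefold gap and broadens both peaks, but reporter expression can change with activation and maturity. Draw two largely overlapping curves, with a median ratio near one.

Evidence for this is limited, so check on Thursday. Gate CD11b-positive cells into Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes, then overlay their EGFP, running healthy controls at identical settings. If only the controls separate, brightness cannot identify either subset in your infected spleens. Call any cells identified there by EGFP alone myelomonocytic cells.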